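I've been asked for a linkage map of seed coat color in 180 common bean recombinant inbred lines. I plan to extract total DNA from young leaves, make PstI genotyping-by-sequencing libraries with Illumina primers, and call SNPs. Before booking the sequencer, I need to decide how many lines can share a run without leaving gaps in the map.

A quick division of run output by line count could overstate my depth at useful loci. Mitochondrial DNA in these leaf extracts can yield a dominant product near 90 bp, and reads spent on it won't place markers. It resembles dimer, but adjusting adapters leaves its template behind.

Why does it form? The primers probably anneal partially to mitochondrial DNA. That is unproven, and a short adapter-ligated mitochondrial fragment remains possible. Depletion and sizing make sense either way.

I'll inspect pilot libraries before size selection, beside no-template, adapter-only and lambda controls. For a band that depends on bean DNA, I'll do the following:

1. Resuspend ground leaf in 800 μl of 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. Spin at 200 g for 10 minutes and extract the pellet.
2. Anneal and extend together at 72°C, using sufficiently long primers.
3. Select 200 to 500 bp from the pool.

I'll set the number of lines per run once the pilot is free of a dominant short product.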